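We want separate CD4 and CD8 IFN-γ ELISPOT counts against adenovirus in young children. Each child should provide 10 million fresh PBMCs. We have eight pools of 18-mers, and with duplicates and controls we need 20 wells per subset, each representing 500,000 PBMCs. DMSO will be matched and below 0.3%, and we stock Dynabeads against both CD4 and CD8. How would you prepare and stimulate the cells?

Solvent toxicity often worries people using pools, but your DMSO is low enough to put that aside.

The real constraint is getting two measurements from material that seems sufficient for one. Using both sides of a separation solves that only if the captured cells still function without the rest, and cell types can differ in this.

Splitting your sample and depleting each half would leave just ten wells per subset. Capturing and plating CD4 cells would fill the plate but, on limited evidence, sacrifice around two-thirds of their spots, possibly through loss of accessory cells. CD8 cells happen to tolerate capture. With beads attached and no presenting cells added, they give about the same counts as CD4-depleted PBMCs, probably by presenting peptide among themselves.

Do one anti-CD8 separation. Suspend the PBMCs at 6 million/ml in PBS with 2% serum, add five to ten washed beads per expected CD8 cell, and rock for 20 minutes at 4°C. Collect the unbound cells, clear them again on the magnet, and pellet them for the CD4 assay. Wash the bound cells twice. Resuspend each fraction in 2 ml of medium and plate 100 µl per well. Use 3.3 µg/ml per peptide for CD8 wells but 0.33 µg/ml for CD4 wells, where the higher dose seems to cut counts roughly threefold.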